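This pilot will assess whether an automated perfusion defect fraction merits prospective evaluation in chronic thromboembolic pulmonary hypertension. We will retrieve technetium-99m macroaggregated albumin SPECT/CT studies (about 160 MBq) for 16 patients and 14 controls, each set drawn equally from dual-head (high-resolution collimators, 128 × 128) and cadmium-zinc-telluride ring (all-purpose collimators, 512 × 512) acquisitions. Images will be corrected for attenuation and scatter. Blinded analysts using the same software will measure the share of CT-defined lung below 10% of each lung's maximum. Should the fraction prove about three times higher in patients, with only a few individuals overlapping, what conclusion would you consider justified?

If a prospective study later failed, I would first suspect the pooled scanners, since resolution and noise affect both the maximum voxel and how much lung falls below 10% of it. But each scanner contributes eight patients and seven controls, so an instrument shift affects both groups equally. It could widen the spread, but could hardly manufacture a threefold difference with little overlap. Plotting the results by scanner would confirm this.

I would next suspect something blinding cannot catch, namely albumin hot spots raising the maximum and making normal lung look defective. These would have to be common and concentrated in your patients, whereas injection clumps are occasional and usually conspicuous. Increased flow through spared segments could also raise the maximum, but that is part of the disease signal.

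You would be justified in concluding that the automated fraction captures a real perfusion difference between these groups and merits prospective evaluation. Thirty retrospective cases would not establish diagnostic accuracy, a transferable cutoff or scanner equivalence, so the next study should test a prespecified cutoff in consecutive patients with suspected disease.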